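Dear student,

Does the right mass prove that you have the right molecule? In beer brewed from infected barley, one compound weighs exactly what the well-known coumaroylserotonin weighs. However, an oxygen sits elsewhere in it, as its fragments reveal when compared with a standard's.

Nor does the right depth in a sucrose gradient prove that synuclein protein has formed fibrils, since compact, non-fibrous clusters can reach that layer too. Each measurement merges the expected thing with something else.

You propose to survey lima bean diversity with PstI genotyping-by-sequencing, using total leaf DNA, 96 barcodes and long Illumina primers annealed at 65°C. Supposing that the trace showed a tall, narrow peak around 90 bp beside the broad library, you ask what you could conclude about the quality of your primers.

You would again have one number that several products could share. Primer dimer is your coumaroylserotonin, and assuming it could condemn sound primers. In common bean, such a peak probably comes from primers partially matching mitochondrial DNA. Lima bean may behave similarly, but that needs testing.

Put water and lambda, nuclear, chloroplast, mitochondrial and total DNA through the protocol. Suspect reagents if water or lambda gives the peak. If only the last two do, borrow the common bean remedy. Release organelle DNA with 0.5% Triton X-100, extract nuclei pelleted at 200 g for 10 minutes, and use two-step PCR with annealing at 72°C.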